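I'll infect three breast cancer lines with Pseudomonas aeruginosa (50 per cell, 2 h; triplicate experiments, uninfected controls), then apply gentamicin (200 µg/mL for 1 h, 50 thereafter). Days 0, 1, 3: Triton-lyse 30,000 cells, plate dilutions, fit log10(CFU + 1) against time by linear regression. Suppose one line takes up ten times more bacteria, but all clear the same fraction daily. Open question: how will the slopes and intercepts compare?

If a line starts with N bacteria per 30,000 cells and retains a fraction f each day, its count on day t is N × f^t. Taking logs gives log10(N) + t × log10(f). Uptake therefore sets the intercept, and daily clearance sets the slope. Multiplying N by ten adds one to the intercept and leaves the slope alone.

With only three time points, could an odd plate count distort the comparison? Day 3 has the most influence on the slope, but the log scale compresses errors and there are nine observations per line. A twofold error in one day 3 replicate is 0.3 log units, which moves the fitted slope by only about 0.04 log units per day. The same error on day 0 moves the intercept by about 0.07, against an expected gap of 1. Ordinary plating scatter will therefore make the estimates differ slightly, with no consistent direction, and will not hide the pattern. Linear regression is adequate here.

Adding 1 before taking logs has a negligible effect while colonies remain countable, so the fits should follow the simple model over that range. Because each sample contains 30,000 cells, the slope describes the decline in bacterial load per cell. The lines can be compared in one model with terms for time, cell line and their interaction, using experiment as a block. The interaction should be near zero.

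The three fits should be approximately parallel, with a shared negative slope of log10(f). For example, losing half the bacteria daily gives about −0.30 per day, and losing 90% gives −1. The high-uptake line's intercept will be about one log10 unit above the other two, and it will carry about ten times their load at each time point.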